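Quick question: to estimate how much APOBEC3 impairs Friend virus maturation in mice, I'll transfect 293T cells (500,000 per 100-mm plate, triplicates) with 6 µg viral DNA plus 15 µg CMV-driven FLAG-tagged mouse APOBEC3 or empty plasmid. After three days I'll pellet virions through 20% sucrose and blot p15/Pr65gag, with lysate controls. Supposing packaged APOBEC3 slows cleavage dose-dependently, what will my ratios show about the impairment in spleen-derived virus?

If inhibition depends on dose, the question is whether these virions carry as much APOBEC3 as those made in a spleen. You're using 15 µg of a CMV-driven plasmid, two and a half times the mass of viral DNA, in cells that express such constructs very strongly. That will probably far exceed endogenous expression, and packaging tends to rise with the amount in the producer cell. The empty plasmid and lysate controls can show that APOBEC3 causes the change, but they can't tell you whether the dose is realistic.

I'd titrate the plasmid down over roughly a hundredfold range, holding total DNA constant, and compare APOBEC3 per unit of total Gag with spleen-derived virions, using an antibody against APOBEC3 itself. More directly, compare p15/Pr65gag in virus from infected wild-type and Apobec3-knockout mice of the same background.

As planned, your ratio should fall with APOBEC3, but it will very likely overstate the impairment in spleen-derived virus, which could be much smaller or undetectable.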